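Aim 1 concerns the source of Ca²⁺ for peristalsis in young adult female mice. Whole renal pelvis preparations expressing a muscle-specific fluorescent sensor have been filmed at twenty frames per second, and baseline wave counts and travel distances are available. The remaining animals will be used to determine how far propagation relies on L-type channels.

Our primary analysis will compare vehicle-controlled concentration-response curves (1 nM to 10 µM, tenfold spacing) for nicardipine, isradipine and the selective T-type antagonist TTA-A2. A lone dihydropyridine could dictate the verdict, because 1 µM isradipine can eliminate detectable waves whereas nicardipine can preserve their rate and range.

We will infer L-type support when both suppress activity below 1 µM. Resistance will leave Cav1.3 open. Isradipine-only suppression will be attributed tentatively to Cav1.3 block, T-type block or both, since direct evidence is lacking. TTA-A2 will independently assess T-type participation.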